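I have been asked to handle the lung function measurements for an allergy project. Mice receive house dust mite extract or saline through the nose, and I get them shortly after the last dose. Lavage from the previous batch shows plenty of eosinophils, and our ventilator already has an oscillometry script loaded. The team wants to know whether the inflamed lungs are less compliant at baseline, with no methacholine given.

A compliance value arises from moving air and recording pressure, so it describes only the volumes that the maneuver visits. Our script makes small oscillations in an already aerated lung, where I should expect a deficit of only about 3%. A partial pressure–volume loop would show about 6%. Starting from an airless lung should reveal roughly 35%, so that will be my primary outcome.

Degassing is terminal, which means it goes last. With the mouse deeply anesthetized, I will give pure oxygen for about five minutes and occlude the airway for another five. I will then inflate slowly to 40 cmH₂O, deflate to −10 cmH₂O, and calculate C = ΔV/ΔP on the straight part of the deflation limb, around 3–7 cmH₂O.

I need the ventilator within three days of the last dose, because the deficit roughly halves by day ten. These expectations rest on female BALB/c mice in one laboratory, so I will pilot ours first. Whatever happens, I must not translate unchanged oscillometry into "normal compliance."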